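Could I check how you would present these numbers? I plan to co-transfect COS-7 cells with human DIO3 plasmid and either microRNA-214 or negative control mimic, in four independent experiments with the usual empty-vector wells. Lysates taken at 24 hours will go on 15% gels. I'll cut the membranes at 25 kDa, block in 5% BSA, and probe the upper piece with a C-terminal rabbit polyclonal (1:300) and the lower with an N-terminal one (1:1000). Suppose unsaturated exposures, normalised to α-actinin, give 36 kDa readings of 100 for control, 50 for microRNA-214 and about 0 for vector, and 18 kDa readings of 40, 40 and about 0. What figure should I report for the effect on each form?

Let's first ask whether the bands belong to our construct. Polyclonals could recognise COS-7 proteins at either size, and a constant background could dilute a real decrease, or even account for the unchanged lower band. That would need substantial signal in the empty-vector lanes, but both read about zero, so we can set it aside. The sizes also fit a selenoprotein: reading through the selenocysteine UGA gives full-length DIO3, while stopping there gives an N-terminal fragment near 18 kDa.

Next, we have two antibodies at different dilutions on separate membrane pieces. Their sensitivities could differ severalfold, so 100 and 40 tell us nothing reliable about the forms' relative abundance, and we cannot add them into a total. Within each form, however, the antibody's sensitivity cancels when we divide mimic by control, and the exposures are unsaturated and normalised for loading.

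We therefore report a 50% reduction in the 36 kDa form (50/100) and no detectable change in the 18 kDa form (40/40, or 0%). We should plot each separately, with its own control set to 100%, showing the four experiments and a confidence interval.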